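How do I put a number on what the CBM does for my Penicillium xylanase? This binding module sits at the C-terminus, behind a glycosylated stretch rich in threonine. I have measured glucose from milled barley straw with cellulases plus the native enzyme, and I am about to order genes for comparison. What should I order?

Most people would delete just the CBM, but the remaining glycosylated linker can handicap the enzyme on straw, exaggerating the CBM's value severalfold. Order that deletion and also the bare catalytic domain, ending a few residues past its last helix to protect stability. Express both alongside the native enzyme in one host, then find the molar doses giving equal glucose. Bare/native gives the net benefit of CBM plus linker, while linker-retaining/bare reveals any handicap. Experience varies among labs, so check whether that second ratio really exceeds one.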